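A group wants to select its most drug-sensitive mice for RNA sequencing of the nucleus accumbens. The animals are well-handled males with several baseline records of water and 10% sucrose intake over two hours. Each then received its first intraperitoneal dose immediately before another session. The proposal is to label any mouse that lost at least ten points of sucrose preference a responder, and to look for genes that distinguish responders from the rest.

The labels depend on P = 100S/(S + W), where S is sucrose intake and W is water intake. An unfamiliar injection can add water, E, while barely changing S, giving P′ = 100S/(S + W + E). For illustration, S = 1.9, W = 0.1 and E = 0.5 mL turn 95% into 76%. Saline alone could therefore create a "responder."

Selection requires E to be near zero. Inject vehicle before sessions on consecutive days, since alternate days can leave E elevated, until water returns to its uninjected range. Then retest against that baseline with concurrent vehicle controls, checking both volumes before assigning labels.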